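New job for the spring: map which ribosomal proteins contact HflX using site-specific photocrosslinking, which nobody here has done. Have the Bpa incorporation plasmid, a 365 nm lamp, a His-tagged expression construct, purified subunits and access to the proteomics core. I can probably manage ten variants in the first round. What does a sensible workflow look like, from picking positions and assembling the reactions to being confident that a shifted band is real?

I'd choose positions from a cryo-EM structure of HflX on the 50S. Much of the interface is rRNA, so pick eight exposed, poorly conserved residues within about 10 Å of a ribosomal protein, one facing rRNA, and one facing solvent as a negative control. Avoid the nucleotide pocket.

Put the His tag at the C terminus so amber truncations don't purify. Express with 1 mM Bpa in dim light, checking that full-length protein depends on Bpa. Wash with high salt to remove endogenous ribosomes, then confirm that each variant still pellets with 50S.

Start with 20 µl containing 0.5 µM 50S, 2 µM HflX and 1 mM GMP-PNP in HEPES buffer with 100 mM ammonium chloride and 10 mM magnesium. Incubate for 15 minutes at 37 °C, then irradiate uncovered on ice, a few centimetres from the lamp, for 5, 15 and 30 minutes. Digest with RNase before running an anti-His blot.

A convincing shift needs UV, Bpa and subunits, survives RNase, and is position-specific. Excess untagged HflX should compete it away. Bands appearing without subunits suggest HflX self-crosslinks, while RNase-sensitive ones indicate rRNA contacts.

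Scale up hits, purify on nickel in 8 M urea, and send the band with a matching no-UV slice to the core. Confirm the partner by antibody or tagging. If nothing crosslinks, try neighbouring residues, since Bpa's reach is short.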